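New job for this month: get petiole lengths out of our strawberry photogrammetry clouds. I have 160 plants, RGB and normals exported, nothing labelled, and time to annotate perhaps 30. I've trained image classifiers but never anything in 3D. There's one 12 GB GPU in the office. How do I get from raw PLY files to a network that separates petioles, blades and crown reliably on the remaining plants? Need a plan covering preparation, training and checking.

I'd train a PointNet++ segmentation network on three classes, then separate and measure individual petioles geometrically. Thirty plants is a reasonable start, and 12 GB is enough.

- Scale the clouds to real units using a known reference, since photogrammetry has no inherent scale. Remove pots, soil and outliers, set Z upright, centre on the crown and downsample to about 0.5 to 1 mm in Open3D. Scale RGB to between 0 and 1.

- Label 25 varied plants in CloudCompare, deciding first exactly where a petiole starts and ends. Mark runners and flower stalks as a fourth class if present, because they resemble petioles. Use 16 plants for training, four for validation and five for testing.

- Start from an existing PyTorch implementation with XYZ, RGB and normals. Draw 16,384 fresh points per plant each time, with a batch size of about four, and match neighbourhood radii to your units, starting near 5 mm.

- Use Adam at 0.001 with cross-entropy plus Dice loss, so blades don't dominate. Add rotation about Z (normals too), 10% scaling and mild colour changes. First confirm you can overfit two plants, then train for a few hundred epochs, keeping the best validation petiole IoU.

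- Try fresh, unclipped Gaussian jitter on the training coordinates, with standard deviations of 0, 2, 4, 8 and 12% of plant height. Leave colours, normals and the clouds you evaluate or measure unchanged. With so few plants, noise that visibly ruins organ shapes can curb overfitting where sensor-sized noise does little. The benefit isn't guaranteed, so choose by validation petiole IoU.

- Predict on the unlabelled plants, correct five of the worst and retrain with them. Average repeated samples to cover each full cloud.

- Cluster petiole points with DBSCAN, fit a smooth centreline to each and measure its arc length. Petioles merge near the crown, so trace inward from the blade where necessary.

- Check test plants for IoU per class, petiole counts and length error against 30 to 50 hand measurements. Hidden bases will make lengths read short.

Try the measuring step on your first few labelled plants, because no network will recover petioles missing from the reconstruction. If fine boundaries remain poor, try a sparse convolutional U-Net, which handles denser clouds. If this is a one-off, tracing petioles manually in CloudCompare may be quicker.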